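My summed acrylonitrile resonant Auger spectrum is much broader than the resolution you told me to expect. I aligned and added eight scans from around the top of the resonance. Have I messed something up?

Probably not. The quoted resolution is instrumental, and resonant Auger bands are often much broader because of vibrational structure and overlapping states.

However, summing can add width if the photon energies differed. Participator lines stay roughly fixed in binding energy, while broad spectator bands often stay nearer fixed kinetic energy, so no single alignment suits both. Vibrational intensities also change across a resonance, so you may have lined up different vibrational peaks.

Overlay one scan on the sum. If it's narrower, add only scans at the same photon energy, correcting drift against a clear peak in the valence band whose shape changes least. If it's equally broad, measure argon 3p with the same slits and pass energy, allowing for its 0.18 eV splitting. Sharp argon lines mean the width is molecular. Broad ones call for narrower slits, a lower pass energy or retuning the lens.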